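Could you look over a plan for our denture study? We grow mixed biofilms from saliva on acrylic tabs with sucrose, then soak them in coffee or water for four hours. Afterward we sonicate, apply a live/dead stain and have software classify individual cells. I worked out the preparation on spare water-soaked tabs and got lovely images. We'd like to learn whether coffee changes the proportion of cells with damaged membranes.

I would repeat your preparation trial with coffee-soaked tabs before starting. Caffeine can rapidly make *Streptococcus mutans* biofilms resistant to sonication, apparently through a lectin linking cells to surrounding glucans. Your community may or may not respond similarly. If it does, settings chosen on water tabs will leave lumps, and the software will classify only the cells that escaped them.

1. Give tabs from each soak 4, 8, 12 or 16 pulses of ten seconds, keeping them cold.
2. Capture a minimum of three transmitted-light fields per suspension. Record the proportion of total cell area belonging to objects above pair size, treating it as an underestimate for thick lumps.
3. Select the lowest pulse number that disperses the most tenacious group, and process the whole study with it.
4. Confirm that both soaks leave similarly few lumps.
5. Compare water-tab viability and staining across pulse numbers. Sonication can itself damage membranes, so the chosen routine must not increase their dead-stained fraction.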